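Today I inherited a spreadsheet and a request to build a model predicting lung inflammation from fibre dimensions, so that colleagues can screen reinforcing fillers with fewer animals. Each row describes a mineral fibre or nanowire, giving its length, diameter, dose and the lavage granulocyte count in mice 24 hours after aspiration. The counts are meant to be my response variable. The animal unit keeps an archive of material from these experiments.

I should verify each row against tissue pathology before fitting anything. Some long mineral fibres inflame the lung severely while yielding unremarkable counts, perhaps because saline cannot flush cells out of congested areas. A model trained on those rows could learn that extra length is protective and favour the wrong fillers.

First I'll ask the archive for unlavaged lungs with matching doses, also collected at 24 hours. I want haematoxylin and eosin sections of all lobes, relabelled to hide treatment and graded against fixed criteria for infiltration, interstitial thickening and early granulomas.

Then I'll put grade beside count. Concordant rows can go forward, and only those low on both get a mild label. Rows with heavy damage and modest counts get flagged as probable underestimates with no settled rank. Rows lacking tissue stay unverified. Should a long-fibre control show up only in sections, I'll distrust that experiment's lavage order.

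Too little is known to justify a multiplier. If the flagged rows cluster among long fibres, I must tell colleagues that the model cannot screen that range.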